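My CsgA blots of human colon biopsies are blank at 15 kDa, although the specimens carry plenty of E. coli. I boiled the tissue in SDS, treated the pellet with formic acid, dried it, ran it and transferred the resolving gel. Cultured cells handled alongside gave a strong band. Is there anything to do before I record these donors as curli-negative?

Yes, repeat the blot with the wells attached. Tissue curli can withstand one acid exposure even when cultured curli dissolves, so you may have discarded your signal with the stacking gel. Give fresh pellets three successive cycles of 90% formic acid (in a hood), freezing (−80°C, 1 hour) and acid-compatible lyophilization (24 hours). Look for released monomer and dimer. Well staining alone, if absent from uncolonized tissue, suggests that more cycles are needed. Support comes only from mouse Salmonella work, so confirm a well-to-band shift across zero, one and three cycles.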